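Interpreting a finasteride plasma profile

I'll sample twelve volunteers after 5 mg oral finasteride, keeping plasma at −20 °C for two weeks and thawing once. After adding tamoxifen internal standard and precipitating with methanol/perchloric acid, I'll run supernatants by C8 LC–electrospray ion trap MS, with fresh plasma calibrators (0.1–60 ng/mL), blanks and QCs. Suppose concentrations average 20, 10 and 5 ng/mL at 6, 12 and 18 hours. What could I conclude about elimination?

If your elimination estimate turned out wrong despite good calibrators and QCs, I would look first at storage, because freshly prepared controls never experience those two weeks in the freezer. Finasteride could in principle degrade or stick to the tubes unnoticed. However, it is a chemically robust azasteroid, and substantial loss from plasma at −20 °C with one thaw is unlikely. Losing the same fraction from every tube would also leave the slope unchanged. To make a true eight-hour half-life look like six, the 18-hour samples would have to lose about 30% relative to the 6-hour samples, and nothing in your handling suggests that.

I would look next at the internal standard. Tamoxifen is more basic and lipophilic than finasteride, so it may not track recovery or ion suppression exactly, and volunteers' plasma can differ from the calibration pool. But a consistent bias within one person again changes concentrations without changing the half-life. It would take a sizeable drift with sampling time, shared across volunteers, to distort this fourfold decline. That is unlikely, and your values sit comfortably within the calibration range, with the lowest fifty times the bottom standard.

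You could conclude that mean concentrations fall in a manner consistent with first-order elimination between 6 and 18 hours, with an apparent half-life of about 6 hours and a rate constant of about 0.12 per hour. Finasteride usually peaks within one to two hours, so absorption should be largely complete, and this half-life fits its known behaviour. Fit each volunteer's log concentrations separately to report the spread, and state the time window, since these points don't describe any later phase.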